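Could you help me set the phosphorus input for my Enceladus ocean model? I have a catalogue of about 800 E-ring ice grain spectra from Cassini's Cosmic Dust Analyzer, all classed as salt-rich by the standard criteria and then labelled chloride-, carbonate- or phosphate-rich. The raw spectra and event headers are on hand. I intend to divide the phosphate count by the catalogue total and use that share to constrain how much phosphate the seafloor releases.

That share will probably be nearly threefold too low, and your model will inherit the error. Recordings triggered by arriving Na⁺ lack that line. Chloride and carbonate grains still classify as salt-rich through their clusters, while phosphate grains apparently drop out.

Read each trigger mode from the headers. If phosphate spectra concentrate among impact-triggered events, usually about a third of the class, give your model p = k/N, counting only impact-triggered phosphate (k) and salt-rich (N) spectra. The evidence is thin, so crop those spectra just after Na⁺ and check which subtypes still classify.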